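Counting phage plaques is meant to show whether a bacterial CRISPR system destroys invading DNA. In one system that I have been reading about, however, the targeting complex stops M13 phage just by binding. The cutting enzyme can be dead and the bacteria still look fully protected.

Malaria parasites offer something similar. Fosmidomycin stops them making essential isoprenoids, but they scavenge a substitute from plasma, probably geranylgeraniol, and the drug looks weaker. Scavenging hardly matters until synthesis is inhibited. Both times, removing the familiar mechanism leaves another to do the work.

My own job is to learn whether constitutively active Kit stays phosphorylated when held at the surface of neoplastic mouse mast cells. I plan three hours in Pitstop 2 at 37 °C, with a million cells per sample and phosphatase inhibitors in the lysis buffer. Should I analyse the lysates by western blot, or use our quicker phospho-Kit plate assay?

I too would be disabling one mechanism and trusting that nothing replaces it. Clathrin uptake is my equivalent of DNA cutting or isoprenoid synthesis, and raft uptake is probably the reserve. My reading would predict only continued entry. With Kit, the detour also appears to speed degradation, so a low plate signal could have me reporting dephosphorylation of a receptor that is no longer there.

I will take the blot, which separates mature Kit, at about 160 kDa, from the immature form at 145 kDa. The treatment must change too, since a clathrin block alone can deplete Kit within three hours. I will add 50 µM Pitstop 2 and 1 µg/mL filipin, a raft disruptor, together. Not every lab sees the same behaviour, so I need vehicle and single-drug samples alongside. Only if the combination preserves the mature band, and stained cells show Kit at their edges, will I interpret the ratio of phosphorylated to total Kit.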